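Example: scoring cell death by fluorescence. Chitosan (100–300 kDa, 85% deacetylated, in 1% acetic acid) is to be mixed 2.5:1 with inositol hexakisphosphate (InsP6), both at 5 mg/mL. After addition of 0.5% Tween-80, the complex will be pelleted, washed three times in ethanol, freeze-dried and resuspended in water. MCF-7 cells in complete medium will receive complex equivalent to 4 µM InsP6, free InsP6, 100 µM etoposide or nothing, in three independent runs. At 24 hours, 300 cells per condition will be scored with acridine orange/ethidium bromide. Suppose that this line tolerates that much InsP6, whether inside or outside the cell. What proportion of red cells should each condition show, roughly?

Let's start with what makes a cell red. Acridine orange enters every cell and turns nuclei green, while ethidium enters only when the plasma membrane fails. So we are counting leaky cells, whatever made them leak. If InsP6 is harmless here, any excess must come from something else in the preparation.

Could that be chitosan? Polycations can damage membranes, so we should work out the dose. At about 660 g/mol, 4 µM InsP6 is 2.6 µg/mL, and the 2.5:1 ratio brings roughly 7 µg/mL chitosan with it. Toxicity generally needs something like hundreds of micrograms per millilitre. Moreover, chitosan's amines have a pKa near 6.5, so most are uncharged in medium, and InsP6 and serum proteins screen much of the remaining charge. Even if poor loading raised the carrier dose severalfold, we would expect little killing. Acetic acid and Tween should be negligible after washing, drying and dilution.

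Could we misread the colour? Acridine orange also glows orange-red in acidic vesicles, which particle uptake might make more prominent. Those are cytoplasmic dots around a green nucleus, so scoring nuclei separates them from death. In the other direction, early apoptotic cells stay green and dead cells can float away. That matters mainly for etoposide, because MCF-7 cells lack caspase-3 and lose membrane integrity slowly, so we should include the floating cells.

As rough estimates, we expect 2–5% red cells in untreated wells, the same with free InsP6, and the same with the complex. Etoposide should give a modest rise, perhaps 10–30% at 24 hours, with additional green cells showing condensed chromatin. The carrier is too dilute to be likely to mimic an InsP6 effect, so the complex should look like the untreated control.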